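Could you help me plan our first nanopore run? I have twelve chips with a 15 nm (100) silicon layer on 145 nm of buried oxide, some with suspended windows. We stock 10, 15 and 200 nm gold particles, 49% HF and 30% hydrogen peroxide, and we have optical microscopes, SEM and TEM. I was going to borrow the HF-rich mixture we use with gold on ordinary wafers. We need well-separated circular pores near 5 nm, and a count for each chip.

Settle the peroxide concentration before anything else. Your wafer mixture may be HF-rich and still contain far too much oxidant for this film. Around 150 mM, large gold particles wander laterally and leave cuts less than 10 nm wide that can run for micrometers, probably because etching continues after the oxide has barred their descent. Roundness takes roughly tenfold less peroxide.

**Plan on a fresh 160:320:1 bath.** Those are the volumes of water, your HF stock and your peroxide stock, giving nominally 19 M HF and 20 mM H2O2. Do not compromise at 40–80 mM, which is unreliable.

**Deposit the 200 nm gold.** You can count it beforehand in dark field, and its diameter-to-thickness ratio is well over 1.1, so it should come off and leave pores of 4–5 nm with about 1 nm spread. Your 15 nm particles could get stuck. The 10 nm ones would sink through and make holes near 11 nm.

**Etch just one chip.** Mask any bare oxide on the back, apply a 10–20 µL drop, and stop after about 60 seconds. This acid can kill through a small skin exposure, so work in an HF-rated hood with training, full protective equipment and calcium gluconate at hand.

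**Verify the shape.** Scan several micrometers at a time in the SEM before zooming in. If you see slits, repeat with 10 mM peroxide and the same HF. A stray surface track does not mean failure. What matters is a circular oxide undercut, typically 200–300 nm wide under differential interference contrast.

**Count and measure.** Tally the undercuts and take pore diameters from TEM. On your suspended windows, an undercut wider than 180 nm indicates an open channel.

These settings rest on limited observations with slightly thicker silicon, and your doping may shift them. Commit the other eleven chips only after the first passes.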